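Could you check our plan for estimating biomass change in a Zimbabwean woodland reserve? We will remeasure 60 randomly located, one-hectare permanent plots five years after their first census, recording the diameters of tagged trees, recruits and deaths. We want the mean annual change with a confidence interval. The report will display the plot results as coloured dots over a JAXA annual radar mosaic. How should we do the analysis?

The usual approach is to subtract the earlier biomass from the later, and its weakness is that any shift in how biomass was measured counts as change. That matters when the values come from annual radar mosaics of dry woodland, where path stripes and sensor offsets can mimic gains and losses. Such work calls for cross-calibration and several years per period.

Your values come from tree diameters, and the mosaic only sits behind the dots. Nothing in it can enter the estimate, so ordinary plot differencing is right.

First, relocate the plot boundaries and remeasure each tagged stem at its original point of measurement. Use the same minimum diameter as in the first census, tag stems that have reached it, and record those that have died or been cut. Resolve doubtful tags and implausible increments while the crew is still in the field.

Second, apply the same suitable allometric equation to both censuses. Sum the biomass of living stems in each plot at each date, and express it in tonnes per hectare. Recruits contribute only to the later total, and stems that died contribute only to the earlier one.

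Third, calculate each plot's annual change as (later biomass − earlier biomass) / years between its visits, using the actual dates. Keep plots that have burned or been cleared, because their losses are part of the reserve's change.

Fourth, average the 60 rates. Their standard deviation divided by √60 gives the standard error, and the 95% confidence interval is the mean plus or minus about 2.00 standard errors. This describes sampling uncertainty, and the random placement lets you apply it to the area from which the plots were drawn.

Finally, draw the dots over the mosaic, with a caption identifying it as a background image and the colours as field measurements. Use the mosaic as supplied, and report the plot mean and its interval.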